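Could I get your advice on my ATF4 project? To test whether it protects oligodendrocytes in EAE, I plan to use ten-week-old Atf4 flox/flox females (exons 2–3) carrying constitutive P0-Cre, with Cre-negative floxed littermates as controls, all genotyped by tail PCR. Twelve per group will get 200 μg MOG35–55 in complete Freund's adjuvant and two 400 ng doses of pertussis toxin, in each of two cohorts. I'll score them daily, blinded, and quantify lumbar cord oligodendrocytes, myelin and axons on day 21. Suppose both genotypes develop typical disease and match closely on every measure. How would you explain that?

My first thought is that oligodendrocytes might not need ATF4, but that reading requires them to have lost it. Could incomplete deletion hide an effect? A modest undeleted minority would only dilute a strong phenotype, so most cells would have to escape to give such a close match. That makes me look at where this Cre is expressed.

P0-Cre uses the promoter of myelin protein zero, a peripheral myelin gene. It deletes in Schwann cells and, depending on the line, other neural crest derivatives. Spinal cord oligodendrocytes arise from the neural tube and are not meaningfully targeted. So I would expect essentially all of them to retain Atf4, which goes well beyond patchy deletion. Tail PCR would not warn me, because it confirms inheritance of Cre and the floxed allele, and even a deleted band could come from tail nerves.

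Could losing ATF4 in Schwann cells alter the outcome anyway? I doubt it, since MOG35–55 disease chiefly attacks the central nervous system, and your tissue measurements are all in the cord.

I would explain the match by both groups having ATF4-intact oligodendrocytes, so it says nothing about whether ATF4 protects them. Before immunising, I would switch to an oligodendrocyte driver such as Cnp-Cre or Mog-iCre, or Plp1-CreERT with tamoxifen in both groups for adult deletion. I would include Cre-only controls and confirm loss of exons 2–3 in sorted cord oligodendrocytes, ideally with ATF4 staining in CC1-positive cells during disease.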